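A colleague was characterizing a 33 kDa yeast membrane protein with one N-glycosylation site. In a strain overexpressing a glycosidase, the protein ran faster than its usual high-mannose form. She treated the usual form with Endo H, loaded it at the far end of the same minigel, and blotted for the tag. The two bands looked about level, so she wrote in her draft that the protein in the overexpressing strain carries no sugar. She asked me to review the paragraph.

The conclusion is premature because her reference still carries one GlcNAc. Although it adds only 0.2 kDa, that sugar can visibly slow a membrane protein this small. She should digest the high-mannose form separately with Endo H and PNGase F, which removes the whole glycan, and run the products in adjacent lanes, with the unknown beside PNGase F. If the Endo H product reproducibly runs higher, an unknown matching the lower band supports her claim. Such separation is not guaranteed, and without it her blot cannot tell one sugar from none.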